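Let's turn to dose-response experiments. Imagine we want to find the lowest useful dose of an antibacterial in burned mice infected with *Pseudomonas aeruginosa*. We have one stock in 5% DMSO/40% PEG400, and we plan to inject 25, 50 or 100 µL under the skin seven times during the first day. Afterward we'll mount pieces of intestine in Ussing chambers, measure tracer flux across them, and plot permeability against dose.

The usual move is to put untreated mice at zero and read the curve as drug action, but here the vehicle rises along with the drug. Seven of those largest injections, with no drug in them, cut gut permeability roughly in half in this kind of infection. What smaller volumes do is uncertain, and the size may differ in your chambers. Still, you could draw a convincing curve for a useless compound.

So prepare three concentrations and inject one volume, at one site, on one timetable. Your zero-dose mice get exactly that regimen with plain vehicle, and you judge every dose against them. Allow for more animals, since there may be less damage left to repair.

You may be tempted to drop the solvents altogether. But we can't yet say whether they produce the benefit or whether burned mice simply profit from the fluid. Compare vehicle, equal-volume saline and no injections first, in enough infected mice without drug, using the chamber readout. If vehicle beats saline by an amount that matters, pilot another carrier. If it clearly doesn't, keep it and build your curve from the vehicle group.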